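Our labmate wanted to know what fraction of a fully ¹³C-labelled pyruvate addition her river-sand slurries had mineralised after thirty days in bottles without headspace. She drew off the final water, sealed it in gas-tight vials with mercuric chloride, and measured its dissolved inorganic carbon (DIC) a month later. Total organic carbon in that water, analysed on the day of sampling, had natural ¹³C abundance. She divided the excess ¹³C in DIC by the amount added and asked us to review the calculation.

Respiration can produce only as much labelled DIC as there is labelled organic carbon to consume. Stored vials become misleading when they still hold such carbon, since cells that survive mercuric chloride can turn it into ¹³CO₂. That is why samples taken partway through an incubation call for frozen companions and a comparison with substrate loss.

Her water had no excess ¹³C in its organic carbon when it was collected. That covers pyruvate, its organic products and any suspended cells. Survivors would have had no label to respire, so the month's wait could not inflate her result, and no extra check is needed.

Her calculation stands. Excess ¹³C is the DIC concentration multiplied by the difference between the sample and natural ¹³C atom fractions. Multiplying by the bottle's water volume and dividing by the moles of ¹³C added gives the fraction recovered as DIC. She should report the mean and variation among bottles. A value below one is expected, because some label stays behind in biomass on the sand.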